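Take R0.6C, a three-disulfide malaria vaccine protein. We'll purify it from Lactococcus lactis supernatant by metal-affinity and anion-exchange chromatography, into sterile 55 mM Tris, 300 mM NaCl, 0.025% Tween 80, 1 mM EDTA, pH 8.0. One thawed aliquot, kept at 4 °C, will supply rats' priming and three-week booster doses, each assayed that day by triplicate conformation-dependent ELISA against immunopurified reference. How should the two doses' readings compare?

From the protein's side, there is one thaw, shared by both doses, followed by three weeks in cold, sterile buffer with a brief opening to withdraw the prime. The question is whether that wait costs it the fold your antibody recognises.

At pH 8, disulfides can shuffle if free thiols are present, but you add no reductant, the cold slows exchange, and EDTA suppresses metal-catalysed oxidation. A trace of Lactococcus protease could clip the flexible R0 region, but two chromatography steps should leave little, and clipping there need not destroy the epitope in the disulfide-bonded 6C domain. The protein also meets tube walls and air during transfers, where Tween 80 limits adsorption and aggregation. To show up convincingly, these losses would have to exceed ordinary between-day ELISA variation, roughly 10 to 20%, and nothing in these conditions suggests that much damage in three weeks.

I'd expect the priming and booster doses to read essentially the same, within assay variation, against a consistently stored reference. Both may read below the immunopurified material per microgram, because your columns don't select specifically for the correct fold, but that offset should be the same on both days.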